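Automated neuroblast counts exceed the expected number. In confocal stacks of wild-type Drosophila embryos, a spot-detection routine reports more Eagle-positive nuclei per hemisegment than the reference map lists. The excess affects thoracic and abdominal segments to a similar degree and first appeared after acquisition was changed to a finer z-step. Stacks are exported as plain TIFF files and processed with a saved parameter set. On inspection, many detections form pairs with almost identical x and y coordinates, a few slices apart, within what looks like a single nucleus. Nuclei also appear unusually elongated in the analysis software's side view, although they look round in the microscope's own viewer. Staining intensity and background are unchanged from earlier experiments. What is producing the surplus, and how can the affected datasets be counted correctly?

The surplus almost certainly comes from incorrect z calibration, which makes the routine detect single nuclei twice. Plain TIFF export often loses voxel dimensions, so the software is probably applying the old, larger z-step or a default value. Nuclei then appear stretched beyond the expected spot size and are split along z.

To confirm this, compare the voxel size in the analysis software with the original acquisition metadata. Enter the true x, y and z dimensions, or import the native files through Bio-Formats, and check that nuclei look round in side view. Then rerun detection on all affected stacks, making sure the saved parameters do not restore the old spacing. No reimaging is needed.

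If the routine works in voxels, multiply its axial spot size, smoothing and minimum separation by the old z-step divided by the new one. Alternatively, resample the stacks to the old spacing. Should a few pairs remain, merge detections closer than about one nuclear radius. Avoid merging on x and y alone or applying a blanket correction factor, since real nuclei can lie above one another.

Validate against blind manual counts of about ten hemisegments each from old and new datasets, matching stages to the reference map. Exporting as OME-TIFF will preserve the calibration in future.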